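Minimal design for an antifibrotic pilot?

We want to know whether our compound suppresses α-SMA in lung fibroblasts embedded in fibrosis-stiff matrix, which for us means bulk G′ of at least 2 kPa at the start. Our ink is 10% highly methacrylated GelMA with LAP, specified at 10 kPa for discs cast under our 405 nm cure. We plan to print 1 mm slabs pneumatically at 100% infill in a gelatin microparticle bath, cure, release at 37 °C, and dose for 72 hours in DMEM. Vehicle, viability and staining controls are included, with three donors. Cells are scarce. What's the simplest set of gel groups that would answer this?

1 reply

Start from what you want to claim, which is that the compound lowers α-SMA in a matrix above 2 kPa. A soft gel would tell you whether stiffness caused the activation, or whether the drug effect depends on stiffness, but you are asking neither, so I wouldn't spend cells on one. Drug access doesn't call for another group either. Assuming a small molecule, diffusion through a 1 mm hydrogel takes hours, and you have three days.

The number I would question is the 10 kPa, because it describes cast discs. In a gelatin bath, the ink can be diluted before curing, and microparticles can become trapped within and between filaments. Those melt at 37 °C, leaving pores and weak joins even at nominally 100% infill. The bath also scatters some of your curing light. A fivefold margin sounds comfortable, but modulus falls steeply with polymer concentration and poor fusion. If the specification is actually a compressive modulus, the corresponding G′ is only about 3.3 kPa before any of those losses. Your slabs may pass, but none of your listed controls would tell you if they didn't.

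The other concern is biological. Dense, highly methacrylated GelMA can hold embedded fibroblasts rounded, with little α-SMA to suppress at 72 hours. Your stained vehicle slabs will reveal that, so it needs no separate arm, and adding TGF-β by default would change the question.

I would run two cellular groups, vehicle and compound, in one printed formulation, paired within each of the three donors. Before committing cells, print a few cell-free slabs with the same bath, cure and release, and measure G′ at 37 °C in medium. Look for comfortable clearance above 2 kPa, and adjust the fabrication if they miss it. Then run one donor first to confirm measurable vehicle α-SMA. I'm confident that two groups suffice, but I wouldn't trust the printed stiffness until it has been measured.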